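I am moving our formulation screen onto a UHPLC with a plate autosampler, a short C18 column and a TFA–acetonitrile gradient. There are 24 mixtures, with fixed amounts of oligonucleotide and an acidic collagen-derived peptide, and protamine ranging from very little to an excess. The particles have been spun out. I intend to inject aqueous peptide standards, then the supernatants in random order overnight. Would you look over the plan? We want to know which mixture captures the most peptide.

Give every well, including the standards, the same protamine addition before you start. On a UHPLC too, some acidic peptide can stay behind and come off in the following run, especially when protamine is low. Your standards could lose signal that protamine-rich samples keep, making capture look too low. Dilute samples could also inherit peptide from concentrated predecessors. Randomising only scatters that error, and a stronger gradient may leave it intact.

1. Combine 190 µL of standard or particle-free supernatant with 10 µL of 1.5 mg/mL protamine, which adds 75 µg/mL.
2. Proceed only if the wells remain clear and your short column separates protamine from peptide.
3. Run the top standard with and without the addition, each followed by protamine alone. The blank after the treated standard should be essentially free of peptide.
4. Verify that peptide area holds steady up to your highest total protamine. The dose has little validation, so raise it if either injection test fails.
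5. Calibrate on the concentrations before addition, and rank mixtures by 100 × (1 − free / applied peptide).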